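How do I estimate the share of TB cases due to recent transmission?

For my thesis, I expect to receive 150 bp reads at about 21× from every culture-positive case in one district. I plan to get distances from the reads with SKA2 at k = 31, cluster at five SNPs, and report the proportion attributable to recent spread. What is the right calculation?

Most people would build with defaults and calculate (clustered cases − number of clusters)/total cases. The formula is the usual one, but those distances would tend to inflate your answer. Near 20×, SKA2's requirement that a k-mer appear five times discards well over half the true SNPs, pulling unlinked patients into clusters.

Lower the requirement to 3. Recall then reaches about 90% with few spurious SNPs, although the exact gain on real reads isn't established. To settle your value, run `ska cov` at k = 31 on the lowest-depth cases and read a candidate from the fitted cutoff or the trough after the error peak.

Build several cases at that candidate and at 5, comparing distances, missing sites and `ska nk` totals. Keep the candidate if missing sites decline and totals approach 4.4 million, roughly the genome size. Higher totals suggest errors or contamination, and stubbornly low ones need mapping or more sequencing.

Then rebuild all cases with the chosen `--min-count`, cluster at five SNPs, and apply the formula to those clusters.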